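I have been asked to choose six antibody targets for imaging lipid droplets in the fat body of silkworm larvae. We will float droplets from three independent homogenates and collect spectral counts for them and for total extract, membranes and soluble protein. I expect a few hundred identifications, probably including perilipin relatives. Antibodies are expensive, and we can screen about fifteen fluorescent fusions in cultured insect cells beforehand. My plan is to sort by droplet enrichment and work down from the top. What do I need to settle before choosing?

My sort could bury one of the best targets. In the alga Lobosphaera incisa, the major droplet protein is abundant in isolated droplets but essentially unenriched over the controls, and its fusion still goes to droplets in tobacco pollen tubes. Silkworm coat proteins might behave differently, so I will check before trusting any cutoff.

First, I will see whether several expected droplet proteins are enriched and whether mitochondrial and cytosolic markers are depleted. A large amount of perilipin would not alone show purification. If nothing separates, I will repeat the isolation. If the markers separate and only a coat protein stays near one, I will keep the preparation and base no threshold on that protein's ratio.

Second, I will require at least two peptides and detection in all three droplet replicates, then divide each protein's counts by its length. Anything in the top 10% qualifies regardless of enrichment, which is the change that matters most. A protein can also enter through more than tenfold enrichment over any control, detection only in droplets, or lipid-related homology. The algal route of more than fivefold transcript induction on nitrogen starvation does not fit my experiment. I will demand neither induction nor a predicted hydrophobic anchor, since droplet proteins can lack either.

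Third, I have to divide the fusion slots. My opening bet is twelve for abundant proteins that are enriched or coat-like, and three for those supported only by abundance. The latter can fail, but so can scarce proteins with impressive ratios.

Finally, I will image every fusion against a neutral lipid stain. Cultured cells may not reproduce native targeting, so the important results need confirming in fat body itself.

I will choose the six antigens from the proteins that localize, and an abundant perilipin relative goes into the screen even if its ratio is one.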